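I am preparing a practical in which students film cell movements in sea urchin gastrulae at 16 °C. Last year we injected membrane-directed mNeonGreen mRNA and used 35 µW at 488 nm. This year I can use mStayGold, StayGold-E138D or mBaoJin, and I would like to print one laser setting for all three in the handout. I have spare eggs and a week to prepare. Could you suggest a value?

Print a separate value for each, measured in your gastrulae. These proteins are not interchangeable. Relative to mNeonGreen, membrane-targeted versions from codon-optimised mRNA in 24-hour zebrafish give about equal signal for mStayGold, half for E138D, and a reduced signal for mBaoJin. Purified-protein tables predict savings in power, and even a guarded estimate from them can be twofold too low. Cold sea urchins may behave differently again.

Use your spare eggs this way.

1. Prepare all four greens with matching tags and codon optimisation. Mix each with a fixed dose of similarly tagged mScarlet3 mRNA to account for injection volume.
2. Image around 20 gastrulae per mix, three fields each, at one setting.
3. Deduct laser-off backgrounds and find each embryo's average green-to-red ratio.
4. Divide each group's mean by the mNeonGreen mean, then divide 35 µW by that result. This holds below saturation.
5. Check the raw images against last year's, and run a full-length movie at each new power.

Expect the reward to be longer-lasting signal. If mStayGold performs best, give it to the whole class.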